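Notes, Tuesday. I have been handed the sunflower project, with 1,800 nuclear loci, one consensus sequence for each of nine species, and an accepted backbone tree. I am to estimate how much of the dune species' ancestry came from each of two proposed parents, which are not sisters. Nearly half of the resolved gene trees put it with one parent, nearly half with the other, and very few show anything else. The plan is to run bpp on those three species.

Do I need all nine? I would if I were chasing a few percent of introgression from single sequences, where support can come and go with the species included and the other events modelled. But these gene trees suggest that each parent contributed roughly half. Strong events appear much less vulnerable, though evidence on that is limited, and a shift of a few percentage points would leave my conclusion intact. I will run the triplet as planned, check convergence with independent chains, and report the introgression probability with its interval.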